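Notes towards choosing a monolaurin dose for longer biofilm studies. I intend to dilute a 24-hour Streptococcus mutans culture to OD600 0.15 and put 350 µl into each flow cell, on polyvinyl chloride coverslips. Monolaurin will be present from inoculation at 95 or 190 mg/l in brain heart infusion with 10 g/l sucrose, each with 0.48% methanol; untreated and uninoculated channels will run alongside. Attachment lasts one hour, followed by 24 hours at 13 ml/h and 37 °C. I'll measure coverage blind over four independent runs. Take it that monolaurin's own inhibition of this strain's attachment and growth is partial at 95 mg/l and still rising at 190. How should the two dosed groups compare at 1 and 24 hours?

Monolaurin is present from inoculation, so it can act first on attachment and then on the growth of whatever attaches. Continuous flow replenishes the drug, keeping the two exposures distinct overnight.

Could the methanol be responsible for some of the effect? At 0.48%, roughly 0.12 M, it is well below the several percent generally needed to hinder bacterial growth. More decisively, both dosed groups receive the same amount. Any small solvent effect could enter the comparison with untreated channels, but it would not create a difference between 95 and 190 mg/l.

Since inhibition is partial at the lower dose and still increasing at the higher one, fewer cells should attach at 190 mg/l. Those cells will then grow more slowly, so the early difference should persist, although doubling the dose need not halve coverage.

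I expect lower coverage at 190 mg/l than at 95 mg/l at both 1 and 24 hours, with both below untreated. That makes 190 mg/l the more suppressive dose to take into the longer studies.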